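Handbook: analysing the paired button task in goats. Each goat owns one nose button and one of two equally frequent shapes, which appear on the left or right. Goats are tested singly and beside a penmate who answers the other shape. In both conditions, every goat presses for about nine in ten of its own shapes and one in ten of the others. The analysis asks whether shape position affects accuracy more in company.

1. Read the press rates first. Animals taught only to choose between buttons may press on every solo trial, fixing accuracy at 50% and erasing any position effect. Labs report mixed experiences, so check each herd.
2. Accept this solo baseline without retraining, because these goats already hold back for the other shape.
3. Fit the usual binomial mixed model, since its compatibility-by-condition interaction tests whether company changes the effect.
4. Follow up any effect confined to pairs with a matched nonsocial control, because a penmate is also a spatial landmark.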